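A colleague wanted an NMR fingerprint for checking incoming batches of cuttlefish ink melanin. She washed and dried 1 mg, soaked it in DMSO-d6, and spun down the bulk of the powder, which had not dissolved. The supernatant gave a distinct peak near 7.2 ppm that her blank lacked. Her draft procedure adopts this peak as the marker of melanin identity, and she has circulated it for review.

The marker is not yet justified. When little of a pigment dissolves, minor compounds clinging to it can dominate the first extract, and the blank tests only the solvent and tube. In neuromelanin, which is about 5% soluble, a peak at this position washes out. Cuttlefish pigment may differ, so she should test it directly.

Her priority is to extract the same pellet two or three more times. The neuromelanin conditions are a reasonable start: stir very slowly for 48 hours in 0.7 mL of fresh DMSO-d6, without sonicating, and then centrifuge. All clear extracts, including the first, need identical acquisitions with water suppression and about 8,000 scans at 400 MHz. If the marker disappears, she should drop it.

She should also measure diffusion by water-suppressed DOSY, beginning with a 200 ms diffusion time, 2 ms gradients and 32 strengths. Peaks that diffuse faster than persistent signals are suspect. Neuromelanin offers dolichol at 5.1 ppm for comparison, but she cannot assume ink does. Even a persistent fingerprint will not measure melanin content, since proton-poor melanic material is effectively invisible.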